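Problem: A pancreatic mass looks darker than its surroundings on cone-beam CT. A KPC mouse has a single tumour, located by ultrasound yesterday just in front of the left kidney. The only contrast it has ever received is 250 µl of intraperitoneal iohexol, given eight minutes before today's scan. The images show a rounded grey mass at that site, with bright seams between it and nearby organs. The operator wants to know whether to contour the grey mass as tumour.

This picture arises when iohexol spreads through the peritoneal cavity and coats the surfaces of the organs. At eight minutes the fluid is bright, while solid structures, including the tumour, remain comparatively grey.

Reading only the dark tissue as tumour becomes a mistake when a mouse has received intravenous Fenestra LC a day or more earlier. That liver agent slowly enters KPC tumours, can make parts of them as bright as liver, and can persist for at least six days. This mouse has had only iohexol, so there is no retained lipid agent to account for. The ordinary reading is correct, and the grey mass should be contoured.

1. Match the mass to yesterday's ultrasound, using the left kidney and spleen as landmarks. Iohexol outlines many structures, and ultrasound establishes which one is the tumour.
2. Follow the mass through consecutive slices in all three planes, separating it from bowel loops, which continue as tubes.
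3. Draw along the inner edge of the bright seams. Include the entire grey mass and leave out the surrounding fluid.
4. Where the mass touches an organ with no fluid between them, use its shape and ultrasound dimensions to complete the boundary. Record that stretch as less certain.
5. Outline the kidneys and duodenum if the scan will be used for radiotherapy, and continue with normal planning.
6. At each later session, inject another 250 µl intraperitoneally and scan about eight minutes afterwards, because the contrast fades within 30 to 60 minutes.

There is no need to add oral iohexol, which brings no further benefit. The grey interior also gives no reason to repeat the scan or change the agent. Today's images can be used as they are.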